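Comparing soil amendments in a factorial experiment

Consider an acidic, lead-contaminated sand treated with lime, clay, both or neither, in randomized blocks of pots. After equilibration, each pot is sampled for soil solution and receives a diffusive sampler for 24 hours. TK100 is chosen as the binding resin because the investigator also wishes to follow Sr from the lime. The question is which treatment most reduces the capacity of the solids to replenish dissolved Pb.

Treatment effects on Pb resupply should be estimated with Chelex. The usual interpretation requires a sampler that only removes metal, whereas TK100 exchanges protons for incoming cations and can apparently dislodge sorbed Pb. Its results may be about three to ten times higher, with the greatest excess expected where buffering is weak. Since lime and clay alter buffering, an apparent treatment benefit may partly be a shrinking sampler artefact. Randomization and replication cannot remove it.

1. Give every pot both sampler types, spaced apart, at the same moisture and temperature and for the same time.
2. Elute each binding layer and find its mass of Pb as M = ce(Vlayer + Veluate)/fe. Here ce is the eluate concentration, the volumes are those of the layer and eluate, and fe is the recovery for the resin and fraction analysed.
3. Convert mass to concentration by cDGT = MΔg/(DAt), in which Δg is the diffusion layer thickness, D the diffusion coefficient, A the window area and t the exposure time.
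4. Form R = cDGT/csolution using that pot's own solution.
5. Compare resins within pots, then compare treatments using Chelex. An R of about 0.2 denotes limited resupply. Barring measurement error, R above 1 denotes mobilization, although mobilization can also occur below 1.
6. Report any unpaired TK100 result as an upper bound. A correction obtained in the controls will not transfer to amended pots, and even carbonate-rich pots may be affected.
7. Measure acid buffering for each treatment, and compare pH beneath the sampler with that of the bulk soil. This matters because acidification at the interface has been inferred rather than demonstrated.

For Sr, the preference is reversed. Chelex can read many times too low, especially in calcareous soil, probably because competing cations displace Sr. Use TK100 for Sr and its isotope ratios. It also serves for Pb isotope ratios, provided that agreement with Chelex is checked where Pb sources are mixed.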